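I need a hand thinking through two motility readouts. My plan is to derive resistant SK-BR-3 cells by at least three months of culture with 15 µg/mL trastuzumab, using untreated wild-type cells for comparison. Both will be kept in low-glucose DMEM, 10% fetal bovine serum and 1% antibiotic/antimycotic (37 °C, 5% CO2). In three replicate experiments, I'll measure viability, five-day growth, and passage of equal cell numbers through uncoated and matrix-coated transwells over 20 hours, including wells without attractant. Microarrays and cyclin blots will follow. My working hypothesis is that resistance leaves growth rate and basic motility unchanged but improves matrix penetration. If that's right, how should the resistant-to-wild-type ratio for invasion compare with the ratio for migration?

The invasion ratio should be higher than the migration ratio. If your hypothesis is right, resistant divided by wild type will be about 1 on uncoated membranes and above 1 on coated ones, although the hypothesis doesn't predict how far above.

Both assays require cells to move and squeeze through pores, but only the coated one also requires them to penetrate matrix. Dividing the invasion ratio by the migration ratio therefore estimates the matrix-specific advantage. For illustration, ratios of 2.0 and 1.0 would mean a twofold gain.

Proliferation could inflate the counts, but it would have to differ between the lines. Twenty hours is shorter than a typical SK-BR-3 doubling, any modest difference would affect both membrane types similarly, and your five-day curves will test growth directly. The wells without attractant will show how much passage is unstimulated.

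Calculate both ratios within each experiment and compare them on a log scale across the three replicates. A consistently raised invasion ratio, with migration and growth ratios near 1, would support your hypothesis.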